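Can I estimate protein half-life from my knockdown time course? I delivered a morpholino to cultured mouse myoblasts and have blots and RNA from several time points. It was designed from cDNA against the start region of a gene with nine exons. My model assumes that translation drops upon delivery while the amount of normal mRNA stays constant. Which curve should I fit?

First test that constant mRNA assumption by RT-PCR at your working dose. Locate the target in the genome, then amplify from the surrounding exons. Binding inside an internal exon, start codon included, can produce a shorter, skipped product. Limited evidence shows that straddling a junction can produce a longer, intron-retaining one with just 12 or so consecutive paired bases. Exclude genomic DNA, compare with control-treated cells, and sequence new bands. If correctly spliced RNA falls against a reference transcript, model synthesis as declining over time, or your half-life may partly reflect RNA turnover.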